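Cells that lack one necessity can pass for cells that have nothing more to give. I have been reading about retinal cultures whose nitric oxide signal ignores red light in bare buffer, but rises when pyruvate is included, possibly by supporting respiration. The flat response reflects the bath, though it looks like a limit of the cells.

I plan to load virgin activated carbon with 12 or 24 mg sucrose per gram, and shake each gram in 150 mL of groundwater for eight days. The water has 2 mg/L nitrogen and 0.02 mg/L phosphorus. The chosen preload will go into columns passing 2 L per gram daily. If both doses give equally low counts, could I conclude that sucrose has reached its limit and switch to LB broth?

I would be raising one input while holding the rest to a small fixed allowance. If something else runs out first, the response must be flat. My flask is the bare buffer, except that it has fuel and probably lacks minerals, so adding substrate won't rescue it. Its 0.003 mg phosphorus is far too little for either dose. I would be measuring the water's limit and blaming the sugar.

I need to budget over the full column run. Sixteen litres per gram bring 32 mg nitrogen and 0.32 mg phosphorus, enough for the higher dose, which needs about 1.2 and 0.26 mg. With such flow, sucrose stays on the granules and can give several times more biofilm than LB. I will load 24 mg per gram and compare it with LB and unloaded carbon in small once-through columns, counting attached cells around day eight, before the peak passes.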